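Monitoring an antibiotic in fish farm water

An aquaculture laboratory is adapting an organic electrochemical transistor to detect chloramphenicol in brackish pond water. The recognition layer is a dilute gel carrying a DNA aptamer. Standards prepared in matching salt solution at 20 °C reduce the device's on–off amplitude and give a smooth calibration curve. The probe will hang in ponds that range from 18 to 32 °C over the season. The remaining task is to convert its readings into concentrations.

Calibrate at several controlled temperatures spanning the pond's range, and determine the direction of the response at each. Here, 18, 21, 25, 30 and 32 °C make a reasonable start. Run three or more aptamer gels beside matched gels of nonspecific DNA. Let the drug-free amplitude ΔV₀ settle at each setting, then allow 15 minutes per ascending standard. Where the signed difference R = ΔV − ΔV₀ clearly exceeds the controls, fit R = Rmax·c/(KD + c), with c the free concentration and KD an apparent constant.

A single curve is unsafe because the device senses shape. An uncharged drug can be detected in brine, evidently because refolding alters the DNA layer's capacitance. Warming can change the starting fold, so the same binding may give no signal or the opposite one. Contaminated water could then appear clean.

If the response fades or changes sign, map that interval finely, then switch aptamers or thermostat the probe away from it. This behavior is known from cortisol aptamers, and only the temperature series will show whether this one shares it.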